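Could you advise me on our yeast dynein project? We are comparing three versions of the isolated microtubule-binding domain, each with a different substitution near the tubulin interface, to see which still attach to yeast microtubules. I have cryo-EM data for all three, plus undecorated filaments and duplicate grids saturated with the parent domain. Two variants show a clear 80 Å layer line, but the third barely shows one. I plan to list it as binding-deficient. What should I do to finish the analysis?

Measure the third variant's density in a real-space average before you label it. The layer line needs domains to sit in register, so a substitution that lets them rock can suppress it while leaving them attached.

First, look for a fuzzy coat in the micrographs. Then align and sum segments from every intact filament, coated or otherwise, matching protofilament number and defocus across datasets.

Next, collapse each sum along its axis, normalize to the tubulin wall, and integrate the outer density, M. Make the band broad, because a rocking domain gives a low, wide shoulder. Compute C = (M − M_bare)/(M_parent − M_bare), resampling micrographs for error bars. If C is near the parent values, describe the variant as bound but disordered.

Finally, run co-sedimentation under your freezing conditions, including a tube without microtubules. This matters because the score is unproven for such a small domain, and highly mobile protein can escape averaging. Check that your two kinds of control separate cleanly. Write "binding-deficient" only if density and pelleting are both low.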